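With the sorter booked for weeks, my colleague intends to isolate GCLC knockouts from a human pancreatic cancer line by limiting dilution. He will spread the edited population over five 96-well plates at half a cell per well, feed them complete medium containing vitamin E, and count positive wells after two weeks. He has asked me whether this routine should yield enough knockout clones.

The dilution is fine, but the medium needs changing. In cultured pancreatic cancer cells, unsupplemented GCLC knockouts die through a partly caspase-dependent process, and vitamin E fails to save them. Because results differ between labs, he should later withdraw supplements from spare knockout cultures, with and without 10 µM vitamin E, and stain with propidium iodide at 72–96 hours. I expect death in both, though rescue would justify confirming lipid peroxidation and adding ferroptosis protection. He should dilute into, and keep feeding with, fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol.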